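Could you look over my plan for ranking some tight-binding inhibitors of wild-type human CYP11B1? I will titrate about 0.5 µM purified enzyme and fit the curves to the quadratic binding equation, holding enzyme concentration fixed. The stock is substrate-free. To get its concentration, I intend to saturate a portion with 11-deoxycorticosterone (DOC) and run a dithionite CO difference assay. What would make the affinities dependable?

Measure the stock with 5 mM Cymal-5 replacing DOC before you fit anything. DOC-saturated CYP11B1 is only partly reduced by dithionite, and the assay can undercount it, probably because the ferric remainder binds no CO. Tight-binding fits are very sensitive to enzyme concentration, and fixing it too low can make inhibitors look weaker.

Dilute the stock to about 1 µM at room temperature. Add Cymal-5, dithionite and CO in that order, saving an absolute spectrum each time. Wild type converts fully this way, so look for a 448 nm peak without bands near 392 nm (unreduced enzyme) or 420 nm (inactive P420). Subtract the reduced spectrum and calculate µM as (ΔA450 − ΔA490) / 0.091 for a 1 cm path.

Give a second, unreduced portion 400 µM DOC, confirm its peak near 392 nm and calculate A393 / 0.096. A leftover band in the CO sample, or a CO value clearly below this estimate, would persuade me to use the A393 figure instead. Otherwise, fix the dilution-corrected Cymal-5 value in your fits and titrate fresh enzyme without that detergent.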